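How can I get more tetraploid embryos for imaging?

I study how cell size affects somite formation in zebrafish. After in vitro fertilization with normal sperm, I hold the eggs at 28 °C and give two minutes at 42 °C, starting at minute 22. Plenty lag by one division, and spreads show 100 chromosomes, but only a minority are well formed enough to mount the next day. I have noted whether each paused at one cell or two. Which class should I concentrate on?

Keep both, since either can develop normally, and change your start time. Neither the number of stalls nor the cleavage that stalls tells you how well the embryos tolerated heating. That depends on their stage during the shock. At 22 minutes they are entering mitosis and are sensitive. They cope best at about 18 minutes, in the two minutes or so between pronuclear fusion and prophase.

Your clock may differ slightly, so fix unheated embryos every two minutes from 10 to 30 minutes and stain DNA, α-tubulin and γ-tubulin. Find the end of fusion, then shock siblings in two-minute steps around it, including 13 and 22 minutes for reference. Use several clutches, because the size of the benefit is uncertain.

Select lagging embryos at 35–45 and 50–60 minutes, discarding any with irregular cleavage or acellular patches. Compare normal day-one embryos both per selected embryo and per treated egg, and keep checking spreads. Expect substantial losses even with good timing. Don't judge by long-term survival, because tetraploids die by about five days whenever you heat them.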